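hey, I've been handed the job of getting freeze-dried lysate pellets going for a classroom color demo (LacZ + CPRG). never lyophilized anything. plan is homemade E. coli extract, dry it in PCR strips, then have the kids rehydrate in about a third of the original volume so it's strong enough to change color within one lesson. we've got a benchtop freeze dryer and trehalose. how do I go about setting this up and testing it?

Plan on rehydrating to the original volume. Using a third triples the magnesium, salts and any PEG, which will probably stall expression. LacZ with CPRG is sensitive, so warmth and more DNA are better ways to gain speed.

1. Make the extract from a strain lacking lacZ. Ordinary BL21(DE3) has its own beta-galactosidase and can turn CPRG purple without any DNA. Add T7 polymerase if your promoter needs it and the strain doesn't supply it.
2. Get the reaction working fresh. Start with about 30% extract, your energy mix, 10 nM lacZ plasmid and 0.6 mg/mL CPRG, then tune magnesium. Time the color change at 37 °C and room temperature, with a no-DNA control.
3. Prepare 20 µL aliquots on ice with 0, 25 and 100 mM trehalose, since too much can inhibit. Keep glycerol to a minimum because it hinders drying. Leave out the DNA so the kids can add it in the water.
4. Freeze the strips in liquid nitrogen or at -80 °C, in a metal block that will keep them frozen during loading. Precool the condenser, load with caps open, and dry overnight at about 0.1 mbar. You want a porous cake, and a sticky or bubbly film usually means it melted.
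5. Cap immediately and seal in foil bags with desiccant, as pellets take up moisture quickly. Store at -20 °C and let the bags warm before opening.
6. Compare fresh reactions with pellets rehydrated in 20, 15 and 7 µL, with and without DNA. That tests your concentration idea too. Then rehearse with week-old pellets and the actual classroom equipment.

Aim for obvious color in about 30 minutes, using a warm water bath or closed tubes held in a fist. If it's too slow, read the tubes next lesson, or express the LacZ before drying and have the kids add CPRG solution. That works in minutes, though it demonstrates enzyme activity rather than live protein synthesis.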